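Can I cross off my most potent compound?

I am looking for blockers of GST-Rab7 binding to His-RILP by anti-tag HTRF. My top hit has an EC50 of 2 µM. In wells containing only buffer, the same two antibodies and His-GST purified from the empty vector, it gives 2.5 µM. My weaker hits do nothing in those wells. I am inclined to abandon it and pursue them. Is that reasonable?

Best answer: Paired curves like these arise when a compound acts on something both assays share, such as a fluorophore, an antibody or a tag. If the control also carries the target or a close relative, real binding is another explanation, and rejection would be premature. Your empty-vector protein contains nothing from Rab7 or RILP, so that explanation is unavailable. An almost identical EC50 on tags alone is sufficient reason to cross the compound off. Move the weaker hits on to thermophoresis or SPR, using Rab7 with its GST removed.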